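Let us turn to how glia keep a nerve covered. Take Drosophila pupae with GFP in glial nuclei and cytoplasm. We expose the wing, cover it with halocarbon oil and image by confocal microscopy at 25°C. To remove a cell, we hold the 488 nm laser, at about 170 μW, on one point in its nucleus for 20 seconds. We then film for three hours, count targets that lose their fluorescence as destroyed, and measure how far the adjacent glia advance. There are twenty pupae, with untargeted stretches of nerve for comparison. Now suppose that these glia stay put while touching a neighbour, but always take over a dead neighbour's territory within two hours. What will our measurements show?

We are treating darkness as death, so let's compare how easily this beam produces each. We deliver 170 μW for 20 seconds, or 3.4 mJ, at very roughly 100 kW/cm² in a tight focus. GFP there bleaches in well under a second. Since free GFP diffuses across a nucleus in about a second and exchanges with the cytoplasm, we can bleach much of the cell's supply.

Killing is much harder. Unpigmented tissue absorbs little at 488 nm, so heating is far below a degree, and DNA absorbs essentially nothing. GFP is also a poor photosensitizer that stops absorbing as it bleaches. We will most likely have a dim but living cell, still touching its neighbours, which therefore stay put.

Our measurements will show apparently destroyed cells with essentially no advance of adjacent glia, just as in the untargeted stretches. We could wrongly conclude that glia fail to fill gaps, when we never made one. Fluorescence may creep back from distant processes or, over hours, through new synthesis. To test replacement, we need an ultraviolet or pulsed ablation laser, with death confirmed independently, for example by fragmentation of a red-labelled nucleus. We should then see takeover within two hours.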